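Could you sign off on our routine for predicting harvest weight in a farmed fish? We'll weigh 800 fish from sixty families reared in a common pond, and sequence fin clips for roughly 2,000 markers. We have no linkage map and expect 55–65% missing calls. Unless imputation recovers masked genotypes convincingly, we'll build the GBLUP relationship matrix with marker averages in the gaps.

Nearly, but I have a reservation about your last sentence. You would be inspecting the ingredients individually when what you use is their average. Averaging can draw a usable pattern out of very noisy inputs, so failing that inspection says little about the finished estimate.

Each entry in your relationship matrix summarises about 2,000 markers. If more than half of a fish's calls are replaced by population averages, it will look less like its siblings than it really is. Imputation probably restores part of that likeness even when it recovers few genotypes. By rejecting it, you might choose poorer broodstock and blame the sequencing depth.

The evidence comes from crops, mostly with random gaps, so I can't promise a gain in fish, particularly if your gaps run in families. In those crops, however, a median recovery R² close to zero is compatible with improved prediction, and imputation tends to help most at the heavy missingness that makes recovery look hopeless.

Let harvest weight decide. Prepare one matrix with averages and another by random forest regression, using 100 trees per marker and all 800 fish. Withhold the weights during imputation, and don't round the output. Cross-validate GBLUP on both, reusing the same folds over repeated splits. If imputation helps, it should give a consistently higher correlation with the withheld weights, and in that case use it, whatever the masking test says.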